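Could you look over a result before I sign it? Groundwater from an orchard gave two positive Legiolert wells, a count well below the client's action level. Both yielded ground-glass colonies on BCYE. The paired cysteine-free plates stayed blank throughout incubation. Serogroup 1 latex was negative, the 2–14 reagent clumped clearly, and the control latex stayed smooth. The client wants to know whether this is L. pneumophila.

Yes, report L. pneumophila, serogroup 2–14 by latex, under your usual procedure.

These tests can wrongly reject the species when a typical-looking isolate grows slowly and sparsely without cysteine and reacts with neither latex reagent. Such an isolate is held as presumptive until mip qPCR or MALDI-MS identifies it. Your cysteine-free plates stayed blank, however, and the 2–14 reaction was clear with a clean control. Morphology, cysteine dependence and latex all agree, so there is no rejection to reconsider. Record those findings, give the count from the tray table, and sign the report.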